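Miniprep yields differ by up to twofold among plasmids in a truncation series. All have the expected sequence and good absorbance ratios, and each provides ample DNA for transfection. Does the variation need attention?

No. A twofold spread is normal for minipreps, even among cultures carrying the same plasmid, and usually reflects small differences in growth, plasmid size and column recovery. With correct sequences, good purity and enough DNA, you can go ahead and transfect.

Dilute the preps to a common concentration, such as 100 ng/µl, to simplify pipetting. If the truncations change total plasmid size appreciably, use equal molar amounts and make up the total mass with empty vector.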